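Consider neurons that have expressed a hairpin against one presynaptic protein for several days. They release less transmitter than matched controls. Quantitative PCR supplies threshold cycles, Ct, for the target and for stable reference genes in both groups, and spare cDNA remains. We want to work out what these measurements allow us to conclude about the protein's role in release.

For small changes, Δrelease ≈ aΔT + ΣbᵢΔPᵢ, where T is target abundance, Pᵢ are partner abundances, and a and bᵢ are sensitivities. Crediting the target alone assumes that the sum vanishes. Yet Rbp RNAi can approximately halve unc-13 mRNA and reduce cac and Rim. Off-target prediction, being sequence-based, misses such coupling.

Each partner must therefore be measured. Product multiplies E-fold per cycle, so relative abundance is E^(control Ct − knockdown Ct), divided by the references' geometric mean for that quantity. Require confidence intervals excluding meaningful loss. Where partners fall, confirm by staining and report a combined perturbation.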